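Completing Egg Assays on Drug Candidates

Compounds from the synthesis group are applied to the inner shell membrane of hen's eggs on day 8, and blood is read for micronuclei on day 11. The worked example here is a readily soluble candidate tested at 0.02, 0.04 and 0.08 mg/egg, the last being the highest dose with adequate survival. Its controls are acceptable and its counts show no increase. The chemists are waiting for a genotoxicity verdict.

1. Check what limited the dose. Strong toxicity below 1 mg/egg with no micronucleus response requires a day-9 retest, because early lethality can conceal a genotoxin. The example qualifies. Clear positives need no retest. Compounds causing neither toxicity nor micronuclei instead need analytical proof of exposure in blood or allantoic fluid, as the polychromatic to normochromatic cell ratio is too insensitive.

2. **Run a new range-finder with one day-9 application.** This step matters most, since tolerance may rise about two- to tenfold and only higher doses exploit it. Exceed ten times the former limit, here 0.8 mg/egg, if soluble. Require at least 40% viability and never exceed 100 mg/egg.

3. Dose once on day 9 at three or more levels up to that maximum, with solvent and positive controls. Avoid a three-day regimen, which adds handling without a known detection benefit.

4. Assign up to 18 eggs to toxic levels so that enough survive. On day 11, score 1,000 erythrocytes in each of six viable eggs per group, keeping the sampling age unchanged.

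5. Calculate √x + √(x+1) for each count x before averaging, to stabilize the variance.

6. Verify the controls, because drift undermines the verdict. Reject the run if the solvent mean is over two standard deviations above its historical mean, or the positive control is over two below its historical mean.

7. Flag any mean more than four standard deviations above the historical solvent mean, or a significant one-sided umbrella Williams test (P < 0.05). To guard against chance, require increases to exceed the historical range and show dose dependence or reproducibility.

8. Record both days' limits and outcomes so that we can judge the retest ourselves. Its supporting evidence is slim and the cause of the added tolerance is unknown, so new candidates still begin on day 8.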